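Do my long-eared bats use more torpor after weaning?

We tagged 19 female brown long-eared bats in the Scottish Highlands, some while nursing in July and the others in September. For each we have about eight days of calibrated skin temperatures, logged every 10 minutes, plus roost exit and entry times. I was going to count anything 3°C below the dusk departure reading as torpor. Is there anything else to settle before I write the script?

Your numbers come from a sensor glued to the back of an animal that may spend days cold and then fly off before the sensor ever reads warm. A departure reading of 25°C would set your threshold at 22°C, so a whole morning at 23°C would pass as normal. September females are likeliest to be affected, which could erase your seasonal difference. The mode can be just as cold.

Instead, use each female's 80th percentile across all eight days, less 3°C. Require two successive readings below it, and total bout minutes between final entry and next exit. Use calendar days when she stays in, and omit days missing more than 60 minutes.

Then inspect every trace, because the percentile is also too low unless upwards of about a fifth of her readings are warm. If a threshold falls in the twenties or lets long cold spells through, present her totals as minimum estimates.

Neither constant is physiologically validated, so vary both, rerun without the suspect females, and compare daily minima between months too.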